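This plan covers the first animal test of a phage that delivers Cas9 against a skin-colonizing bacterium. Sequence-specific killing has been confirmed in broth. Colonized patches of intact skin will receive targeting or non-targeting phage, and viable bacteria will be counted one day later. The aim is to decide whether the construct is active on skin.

A quick test in buffer could wrongly label the construct inactive. Small liquid doses evaporate in roughly 15 minutes, and bacteria probably need hours of hydration after adsorption for Cas9 to be made and act. We will therefore apply both phages in antimicrobial-free hydrogel, leave it wet, and verify that moisture lasts as long as killing takes in broth. The endpoint is the mean log₁₀ count for non-targeting gel minus that for targeting gel. Because supporting evidence is limited, a parallel pair in buffer will test the vehicle's contribution. Any negative result will prompt a hydration check first.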